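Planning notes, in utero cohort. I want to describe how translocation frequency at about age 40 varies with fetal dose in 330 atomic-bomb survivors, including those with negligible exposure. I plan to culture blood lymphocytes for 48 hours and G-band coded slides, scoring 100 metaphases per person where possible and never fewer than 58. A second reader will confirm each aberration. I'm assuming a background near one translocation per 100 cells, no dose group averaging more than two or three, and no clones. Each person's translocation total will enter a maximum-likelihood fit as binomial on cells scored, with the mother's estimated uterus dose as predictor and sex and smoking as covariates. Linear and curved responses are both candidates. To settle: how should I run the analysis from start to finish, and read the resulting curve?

The first question is whether a binomial model suits a count that can exceed one per cell. At a frequency of 0.01 to 0.03, the binomial variance is only 1 to 3% below the Poisson variance, and the mean is the same. Even at 0.03, independent events would put two or more translocations in only about one cell in 2,300. The choice would matter at frequencies around ten times higher, or with heavily damaged cells, but here it barely affects the fit.

Variation between people could matter more, since age, medical irradiation or an unnoticed clone can inflate individual totals. With about one event expected per person, moderate differences add little to counting noise, and resampling individuals accommodates them. G-banding also reveals repeated identical rearrangements, which can be counted once.

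The analysis can therefore proceed as planned. Tabulate confirmed translocations and cells scored by prespecified dose group, and plot the frequencies with intervals. Fit individual totals with background, sex and smoking, then add a linear dose term, then a prespecified curved alternative. Compare the fits by likelihood ratio or AIC, simulating the null distribution if a parameter lies on a boundary or disappears under the null. Check residual dispersion, bootstrap individuals for confidence bands, and refit without the most influential high-dose subjects. Roughly 30,000 cells should yield 300 to 500 events, enough for a broad trend but little fine structure.

Read the intercept as the background for the reference covariate group, and the slope as excess translocations per 100 cells per gray of maternal uterus dose. Accept curvature only if it clearly improves the fit. The curve describes translocations persisting at about age 40, as intended, so a flat response would limit the lasting excess without showing that the fetal cells escaped damage.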